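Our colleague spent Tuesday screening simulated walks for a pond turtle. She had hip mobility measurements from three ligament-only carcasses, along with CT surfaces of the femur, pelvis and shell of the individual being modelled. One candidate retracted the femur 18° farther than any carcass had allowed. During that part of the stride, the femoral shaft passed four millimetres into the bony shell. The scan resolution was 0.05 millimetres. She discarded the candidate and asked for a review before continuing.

Look first at where the bones are in the disputed frames. Here the femur occupies the same space as the shell, to a depth eighty times the scan resolution. Both surfaces belong to the modelled turtle, so the collision does not come from combining animals of different sizes. She was right to discard this walk.

An overshoot of 18° would deserve more patience if the only objection were the angle at which a few dissected hips stopped turning. Such endpoints depend on the individuals chosen, the mounting and how hard the operator dared to push. Living animals can move past them, so one would then weigh the overshoot against differences among carcasses and seek recordings of live walking.

Her decision does not depend on those endpoints. Neither a looser capsule nor a higher test torque would let a femur travel through solid bone, and further mobility testing would leave the verdict unchanged. She should record bone interpenetration as the reason, note the affected frames and move on to the next candidate.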